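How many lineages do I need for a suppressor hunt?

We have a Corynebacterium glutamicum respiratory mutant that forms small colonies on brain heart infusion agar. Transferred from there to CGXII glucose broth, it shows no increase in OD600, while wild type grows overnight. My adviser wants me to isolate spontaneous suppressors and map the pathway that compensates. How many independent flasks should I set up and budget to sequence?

Before choosing a number, establish that there is a defect to suppress. Your cells were asked to leave a complex medium and adapt to liquid in one move. If that is what stops them, you could spend weeks mapping incidental mutations in a strain that was already able to grow.

Prepare CGXII plates with about 1.5% agar and exactly the additives in your broth. Streak mutant and wild type on them once, and choose ordinary colonies, since rare large ones might really be suppressors. Use these to inoculate three flasks per strain, next to flasks started at the same density from brain heart infusion plates.

If the mutant fails by both routes while wild type grows, your hunt has a reasonable basis. If it grows consistently from CGXII plates alone, sequence those cultures and the original stock. Finding no explanatory mutation would favor culture history and remove the reason for the screen.

This idea comes from a Bordetella strain whose sole oxidase is Cta1, where an intermediate plate permits roughly normal broth growth. The evidence goes no further than that background, so your flasks must decide.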